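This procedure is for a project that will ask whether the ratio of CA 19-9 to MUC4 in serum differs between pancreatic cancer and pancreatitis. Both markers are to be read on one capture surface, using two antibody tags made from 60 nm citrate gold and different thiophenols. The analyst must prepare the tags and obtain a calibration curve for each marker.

1. Restrict reporters to those with high para Hammett constants, such as nitro, cyano and trifluoromethyl. Below about −0.2, amino, hydroxy and methoxy aggregate the gold in this recipe, however attractive their spectra. Losing either tag makes the ratio unmeasurable.
2. Pair nitro (1336 cm⁻¹) with cyano (2225 cm⁻¹), because their bands are well separated. Confirm that your mixed tags read separately.
3. Combine 2 µL of 2 mM reporter in acetonitrile with 1 mL of gold (2.6 × 10¹⁰ particles/mL, 2 mM borate, pH 8.5). Vortex and rotate for 5 min to coat it.
4. Remove excess reporter by spinning for 10 min at 5,500 rpm, as appropriate for the rotor. Resuspend in 1 mL of 2 mM borate and continue at once, since stability in storage is unknown.
5. Compare colour and 539 nm absorbance with identically handled nitro and solvent-only controls, which must both remain dispersed. Repeat after linker, antibody and serum, because these may alter stability. If a tag fails, screen replacements individually.
6. When both tags pass, calibrate each marker and calculate the ratios.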